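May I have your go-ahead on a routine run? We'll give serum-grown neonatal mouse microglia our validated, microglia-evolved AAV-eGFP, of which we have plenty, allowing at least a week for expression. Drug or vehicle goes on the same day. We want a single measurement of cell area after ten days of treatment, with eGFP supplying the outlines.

A specialist reagent and a long wait suggest a plan built around a cell's reputed difficulty. When the reputation doesn't apply, time and money go to waste. It may not apply to these cells: ordinary single-stranded AAV-DJ with CBh, at 5 × 10^4 genomes per cell, can label them in two days. Reports are mixed, so a short experiment relying on that would need a pilot.

But faster labelling helps only if expression is what you are waiting for. Your question requires ten days of drug, and your working vector is already paid for. Outlines appearing on day two wouldn't change a measurement made on day ten. Run it as written.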